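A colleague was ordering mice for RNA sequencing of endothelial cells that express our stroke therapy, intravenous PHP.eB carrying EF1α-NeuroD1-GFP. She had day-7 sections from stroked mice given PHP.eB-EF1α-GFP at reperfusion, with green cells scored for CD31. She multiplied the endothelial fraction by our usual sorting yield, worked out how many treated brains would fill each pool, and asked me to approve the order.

The order should wait, because her fraction describes a vector she will not be sorting. Cargo can change which cells express an AAV, even with identical capsid and promoter. After stroke, endothelium can make up about half of the cells labeled by GFP alone but nearer 1% with NeuroD1, so her pools could fall short by tens of times.

She should first give stroked mice the NeuroD1 construct at the planned dose, route and time, then measure day-7 yields by staining and cytometry. Each vector needs its own calculation:

Animals per pool = cells required / (GFP-positive cells recovered per animal × endothelial fraction).

Suppose she needs 5,000 cells and recovers 20,000 per mouse. A fraction of 0.5 calls for one mouse, whereas 0.01 calls for 25. These fractions rest on limited evidence, so her own pilot should set the order.

If that order is impractical, she can sort on CD31 regardless of GFP and test for cargo RNA and vector genomes. Endothelial cells that look dark may still transcribe NeuroD1 and respond to it.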